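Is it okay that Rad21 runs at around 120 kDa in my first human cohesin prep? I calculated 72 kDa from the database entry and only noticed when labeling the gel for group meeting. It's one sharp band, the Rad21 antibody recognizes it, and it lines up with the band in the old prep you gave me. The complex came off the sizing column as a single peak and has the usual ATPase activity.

Yes, that's normal. Your calculation is right, but human Rad21 routinely runs at about 110 to 130 kDa on SDS gels. With a sharp band that the antibody recognizes, a match to the old prep, a single sizing peak and the usual ATPase activity, you have a good prep and don't need any further checks on its identity.

The slow migration is generally put down to the protein's composition. Rad21 is acidic and has long, disordered stretches, some rich in proline, and proteins like that tend to move more slowly in SDS than markers of the same mass. The apparent size also shifts a little with the gel system and ladder, so lining up with the old prep on the same gel is a better guide than the exact number.

For group meeting, label the band "Rad21 (predicted 72 kDa, runs at about 120 kDa)", adding the mass of any tag to the prediction. Smc1 and Smc3 should sit above it at roughly 140 to 160 kDa. If your complex includes SA1 or SA2, that runs close to Smc3 and can be hidden by it. Should you want a picture with the subunits better separated, a longer run on a 3 to 8% Tris-acetate gel with about 0.5 to 1 µg of complex usually helps.

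Save this gel image and a few small aliquots as the reference for your next purification. Rad21 is the subunit most easily clipped by proteases, so a sharp, full-length band like yours is a handy standard to compare against. Snap-freeze the rest in single-use aliquots if you haven't already, store them at −80 °C, and go ahead with your experiments.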